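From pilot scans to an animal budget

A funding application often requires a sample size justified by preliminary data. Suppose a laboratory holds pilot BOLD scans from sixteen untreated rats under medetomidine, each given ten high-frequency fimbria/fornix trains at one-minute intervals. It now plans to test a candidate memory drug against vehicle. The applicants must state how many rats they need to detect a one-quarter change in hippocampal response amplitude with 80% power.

A sample size based on the overall pilot mean and standard deviation would treat two kinds of session as one noisy population. About half of sessions show a sustained first hippocampal response, probably from afterdischarges, and their late responses are larger too. Pooling inflates the variance and gives a mean that represents neither kind, even when early trains are excluded.

1. Reference each pilot hippocampal trace to its opening baseline, retaining slow elevations.
2. Measure recovery time after train one. Where two clusters exist, label sessions sustained or brief, and use these labels for every region. Do not divide a single cluster.
3. Compute responses as 100 × (signal / baseline − 1), using the 12 seconds before each train. Average trains five to ten within each rat, keeping train one for separate inspection.
4. Obtain each class's mean and standard deviation, s. Confirm that separation reduces the spread and that doubtful sessions have little influence.
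5. Set the target difference, d, to one quarter of the class mean. For 80% power at a two-sided 5% level, each treatment needs approximately n = 16 × (s / d)² rats in that class.
6. Enroll about 2n per treatment, since only around half will enter a given class. Use the larger n if both classes matter, and add a margin for uneven splits. Prescreening cannot guarantee the class, because rats can switch between scans.
7. Specify blind classification of every new scan, followed by amplitude ~ treatment × state and a matching analysis of time to peak. If only the sustained class fills adequately, conclusions will apply to it alone.
8. Commit to reporting class counts and an all-animal comparison. A drug that changes afterdischarge probability has a real effect, but can bias comparisons within classes.

The expected half-and-half split rests on small samples, and each pilot class will give only a rough s. Check the fraction in the pilot, calculate the budget over a range of values, and include electrophysiology to verify the indirect BOLD marker where possible.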